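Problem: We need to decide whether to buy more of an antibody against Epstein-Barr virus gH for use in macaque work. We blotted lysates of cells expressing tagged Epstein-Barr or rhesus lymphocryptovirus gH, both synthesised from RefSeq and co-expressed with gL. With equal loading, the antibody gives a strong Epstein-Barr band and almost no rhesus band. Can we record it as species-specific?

A synthetic gene inherits any error in its reference, so matched constructs of similar proteins may supply very unequal amounts of antigen. RefSeq rhesus gH has a probable in-frame assembly error near residue 614 that removes a cysteine and severely reduces expression. Your antibody may have had little to bind. Compare the design, residue by residue, with the independently resequenced genome and homologues, then rebuild it. Measure expression through the tag, since the shortfall has no established size. Judge specificity only from unsaturated antibody signal divided by tag signal, using corrected gH.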